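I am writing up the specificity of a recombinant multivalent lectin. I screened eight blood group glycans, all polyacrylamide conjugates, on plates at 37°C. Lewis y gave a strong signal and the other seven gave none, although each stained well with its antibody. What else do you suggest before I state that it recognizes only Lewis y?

Retest all eight on albumin and polyacrylamide side by side, at 4°C as well as 37°C, subtracting each bare carrier's signal. One carrier can hide a real ligand, and staining establishes presence without establishing access for your lectin. How often this happens is poorly documented, so check directly. Also see whether phenotyped saliva or glycosyltransferase-transfected cells support the pattern. Accept specific, repeatable binding on either carrier, naming the conditions. Claim no detectable binding only where both carriers fail at both temperatures with working controls, and leave it unresolved if natural material disagrees.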